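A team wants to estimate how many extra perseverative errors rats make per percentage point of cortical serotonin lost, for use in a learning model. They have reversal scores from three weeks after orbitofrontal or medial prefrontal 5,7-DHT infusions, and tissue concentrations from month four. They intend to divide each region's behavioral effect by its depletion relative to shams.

Errors reflect depletion during testing, D. The terminal assay measures D − R, where R is subsequent recovery. Dividing by D − R therefore inflates the slope.

Orbitofrontal D is roughly 80 points at three weeks, but recovery can be complete by three months, so expect a denominator near zero. Medial prefrontal serotonin recovers only partly, which also distorts the regional comparison.

Instead, divide by D measured in separate, identically infused rats and shams collected at week three. Allow 16 × (SD/D)² + 1 per group for 80% power at two-sided alpha 0.05. This supports group-level ratios only.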